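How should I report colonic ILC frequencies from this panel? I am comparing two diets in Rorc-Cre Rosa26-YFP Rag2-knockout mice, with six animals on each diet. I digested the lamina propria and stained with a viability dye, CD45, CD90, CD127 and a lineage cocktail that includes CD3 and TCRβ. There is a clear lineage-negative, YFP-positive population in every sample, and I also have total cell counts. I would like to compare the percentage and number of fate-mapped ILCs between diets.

The usual approach is to call CD3-negative, reporter-positive cells ILCs, and its flaw is that αβ T cells carry the Rorc reporter too. They vastly outnumber ILCs and can downregulate CD3 and their receptor together. In mice with T cells, they can make up roughly 40–80% of this gate even after CD3 and TCRβ exclusion. CD90 and CD127 cannot help, because both cell types express them.

In such mice, you would stain CD5, preferably in its own channel, because it stays high on activated T cells with little surface receptor. You would set its boundary with a fluorescence-minus-one control and the sample's own T cells, measure the positive fraction f for each animal and tissue, and multiply the apparent frequency by (1 − f).

Your mice, however, are Rag2 knockouts. They make no mature T cells to leak into the gate, so CD5 exclusion is unnecessary and your existing files will answer the question. Go ahead as usual.

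1. Gate live, single, CD45-positive cells, using the same strategy for both diets.
2. Keep the lineage-negative cells, which in your panel are also negative for CD3 and TCRβ.
3. Select the YFP-positive cells, setting the boundary against a reporter-negative sample.
4. Divide the events in that gate by the live CD45-positive events for each mouse, and multiply by 100 to get the percentage. Apply no correction.
5. Multiply the same proportion by the total number of live CD45-positive cells recovered from that colon to get the absolute number.
6. Compare the diets with each mouse as one observation, and show the gating and genotype in your figure.

Call the population Rorc fate-mapped ILCs. YFP also marks cells that expressed RORγt in the past, so you would need RORγt staining to identify current ILC3s.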